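Does a treatment change only what it was chosen to change? Botanists give leaves streptomycin to halt protein synthesis in chloroplasts. Yet it also slows clearance of a protective pigment by an enzyme made elsewhere, possibly because that enzyme responds to stalled repair. Knowing a reagent's advertised target does not tell us everything behind its effect.

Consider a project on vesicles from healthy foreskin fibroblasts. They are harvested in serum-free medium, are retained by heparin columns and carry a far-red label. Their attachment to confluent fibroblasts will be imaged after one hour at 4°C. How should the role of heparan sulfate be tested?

The convenient test, adding excess heparin, again trusts a reagent to do one thing. As streptomycin reaches beyond chloroplast synthesis, heparin may reach beyond heparan sulfate, occupying other proteins or aggregating vesicles. The cases share a pattern rather than a mechanism, and here all the lost binding would be taken as proof that the native sugar holds vesicles on.

It can actually keep them off. In fibroblasts, heparin inhibition can coexist with a 2- to 2.5-fold gain in binding after either surface is cleared of heparan sulfate. Not every laboratory finds this, so test your own pairing.

Treat cells for one hour at 37°C with heparinases I and III, initially at 1.2 and 0.6 milliunits/mL. In another arm, give vesicles half those concentrations overnight at room temperature, then repurify and count them. Verify removal and compare each arm with its mock. Because settings tuned to controls may saturate, tune them to a digested pilot, and aim for linearity between one-tenth and five times control.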